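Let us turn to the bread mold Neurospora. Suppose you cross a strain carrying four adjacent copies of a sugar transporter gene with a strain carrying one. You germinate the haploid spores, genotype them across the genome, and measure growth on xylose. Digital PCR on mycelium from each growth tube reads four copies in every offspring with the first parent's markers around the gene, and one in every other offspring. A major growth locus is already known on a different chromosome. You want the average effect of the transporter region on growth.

Can we use an ordinary linkage scan? Remember that a marker tells you which parent supplied a stretch of chromosome. With tandem repeats, that can be a poor guide to dosage, because an array can gain or lose units while its neighbors remain unchanged. If many offspring have lost copies, the marker classes become more alike, and the scan may overlook a gene that matters.

Now look at what we were given. Every offspring was measured, using the very material whose growth we recorded, and each matches the parent that supplied its region. Divide the copy difference between offspring classes by the difference between parents. That is three over three, or one. None of the contrast has been lost, and replacing the marker with the copy count would sort the offspring into exactly the same two groups. So we proceed in the usual way.

First, clean the genotypes, removing unreliable markers and any cultures that appear mixed. Second, average the replicate growth measurements for each offspring, allowing for batch differences. Third, scan the genome with the known major locus as a covariate, so that its contribution does not swell the noise. Fourth, set a genome-wide threshold by shuffling growth values among offspring that share a major-locus allele, say a thousand times, and taking the ninety-fifth percentile of the highest scores. Fifth, at the transporter marker, report the growth difference between classes and its confidence interval, whether or not it clears the threshold.

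Then read the result as you normally would. A clear difference means that the region affects growth, although linkage alone cannot separate the array from neighboring variants. A narrow interval around zero means that its average effect on xylose is small. A wide interval means that you need more offspring or more precise growth measurements.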